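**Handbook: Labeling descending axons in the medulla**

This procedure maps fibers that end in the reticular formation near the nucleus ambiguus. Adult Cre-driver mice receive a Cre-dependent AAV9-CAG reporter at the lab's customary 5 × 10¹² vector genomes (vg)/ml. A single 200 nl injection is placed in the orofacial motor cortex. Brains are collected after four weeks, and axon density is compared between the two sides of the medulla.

1. **Keep the customary cortical dose.** Sudden toxicity at two to three weeks is a reported concern when AAV is injected into the ventrolateral medulla itself, where reporter stocks are therefore diluted to about 1–2 × 10¹² vg/ml. Here the pipette enters the cortex, and the medulla is simply where axons are imaged. That dilution does not carry over and could leave fewer neurons labeled.
2. **Record the amount delivered.** Multiplying 5 × 10¹² vg/ml by 200 nl and by 10⁻⁶ gives 1 × 10⁹ vg, a figure that lets you compare cohorts.
3. **Inject slowly and wait before withdrawing.** This limits backflow along the track.
4. **Provide routine postoperative care.** Any craniotomy requires analgesia and the welfare checks in the approved protocol.
5. **Perfuse at four weeks as scheduled.** The reporter needs time to fill distant terminals.
6. **Inspect the injection site before measuring fibers.** Labeled cell bodies should lie within the intended cortical area, because spread into neighboring areas would add unrelated projections.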